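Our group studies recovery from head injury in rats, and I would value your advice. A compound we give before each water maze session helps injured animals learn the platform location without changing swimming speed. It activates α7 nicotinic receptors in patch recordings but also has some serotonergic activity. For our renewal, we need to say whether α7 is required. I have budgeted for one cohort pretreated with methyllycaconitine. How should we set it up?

Spend part of that budget establishing brain blockade before committing the cohort. Methyllycaconitine (MLA) penetrates poorly, and 10 mg/kg may occupy only about a sixth of α7 receptors in mouse brain. Roughly 20% more agonist would overcome that, so continued learning benefits would be inconclusive. The estimate is weakly supported, other laboratories do sometimes get blockade, and injury can change drug entry. Check it in your own model as follows.

1. Start with a candidate that reaches the brain. NS-6740 desensitizes α7 with little channel opening, and in mice you can expect roughly 90% occupancy at 3 mg/kg subcutaneously and 98% at 10 mg/kg. Treat those as pilot doses for rats.

2. Show by patch recording that it inhibits the α7 response to your compound. Examine the serotonergic targets as well, because it inhibits 5-HT3A at micromolar levels.

3. Set aside about four injured rats per dose, plus vehicle controls, matching the maze study's route, interval and day after injury. Incubate forebrain homogenate for five minutes at 4°C with 0.5–1 nM tritiated A-585539 and filter it. Subtract nonspecific counts, defined with excess MLA, which works well in a tube. Calculate percent occupancy as 100 × (1 − treated specific binding/vehicle specific binding). Vary the incubation time to make sure dissociation is not lowering the answer.

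4. Take forward a dose that nearly saturates the receptors. Give it ten minutes ahead of a low, consistently effective dose of your compound, making sure blockade covers the session.

5. Confirm that the blocker by itself leaves learning, exploration and swimming unchanged, and that it cancels a known α7 agonist's effect on this schedule.

With those checks passed, a vanished benefit supports an α7 requirement, and a persistent one argues against it. Word the renewal in terms of channel activation, since NS-6740 may spare other α7 signaling, and propose knockouts as a separate test.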